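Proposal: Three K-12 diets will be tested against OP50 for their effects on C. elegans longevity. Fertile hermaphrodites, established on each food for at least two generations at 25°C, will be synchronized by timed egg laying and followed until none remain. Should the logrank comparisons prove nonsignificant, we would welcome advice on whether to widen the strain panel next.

Review: Each comparison nets early deaths against late ones, and changes of opposite sign can leave almost nothing to detect. In one form of dementia, the mature enzyme glucocerebrosidase falls as an incompletely processed form rises, so an antibody recognizing both can hide the deficit.

With worms at 25°C, more die young on OP50 than on several K-12 foods, but OP50 survivors live as long or a little longer. Logrank could thus discard a diet that adds nearly two days to mean lifespan, and a wider panel would face the same problem.

Keep the panel and prespecify the generalized Wilcoxon test to stress early mortality, correcting for three comparisons. Show logrank alongside, without choosing whichever p-value is smaller. Drop a diet only when the confidence interval for its gain in mean lifespan excludes a worthwhile benefit.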